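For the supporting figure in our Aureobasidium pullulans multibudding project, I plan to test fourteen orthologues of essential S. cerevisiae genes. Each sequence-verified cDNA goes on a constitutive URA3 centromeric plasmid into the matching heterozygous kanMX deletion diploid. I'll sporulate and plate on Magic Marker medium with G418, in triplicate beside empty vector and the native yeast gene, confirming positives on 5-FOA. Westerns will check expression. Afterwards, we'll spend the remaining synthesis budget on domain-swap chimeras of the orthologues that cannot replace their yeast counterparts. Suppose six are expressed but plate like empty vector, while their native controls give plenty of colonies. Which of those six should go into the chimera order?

It's tempting to order all six. That assumes no colonies means no rescue, and that no rescue means a protein incompatibility that domain swaps could map. Sequence verification and the Westerns largely dispose of broken constructs and absent protein. The native controls show that sporulation, plasmid inheritance and selection work for each deletion. The 5-FOA step tests positives, so it tells me nothing about these negatives.

The weak step is equating failure on this plate with inability to support growth. Every colony must come from a null spore that matures, germinates and resumes division. An orthologue could be adequate in cycling cells yet fail that passage, for example if it decays during starvation and the spore needs its activity before it can make more. The native protein, better stabilized by its own partners, could pass easily. Wild-type protein inherited from the diploid may cover the gap for some genes, but I can't assume that for all six, and a Western from growing cells doesn't address it. I would then be buying chimeras to map a germination defect while describing it as failure of the essential function.

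Temperature could also mislead me. As I recall, A. pullulans generally prefers the mid-twenties, so a marginally folded protein might be detectable but inactive at 30°C. Triplicate plates would faithfully reproduce either problem.

I can bypass germination without any synthesis, because the native controls already provide null haploids carrying the yeast gene on a URA3 plasmid. I'll move the six orthologues to a vector with a free marker, such as nourseothricin resistance, and shuffle out the native plasmid on 5-FOA at 25°C and 30°C, alongside empty and native controls.

Many of the six may prove true failures, and findings on whether these plates miss rescue vary from lab to lab, but the risk of spending the last of the budget on a false one is real. None goes into the order yet, and only those that also fail the vegetative shuffle at both temperatures will qualify.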